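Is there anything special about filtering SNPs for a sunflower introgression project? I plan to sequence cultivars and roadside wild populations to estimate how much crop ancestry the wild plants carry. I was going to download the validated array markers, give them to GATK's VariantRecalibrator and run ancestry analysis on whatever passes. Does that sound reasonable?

Add a step before training: check how those markers were called in your own samples. Intersect the download with your raw joint VCF and throw out records with QD < 2, FS > 60, MQ < 40 or SOR > 3. Supply what's left with training=true, truth=true and prior=13.0, which means about 95%. Then run ApplyVQSR on the original SNP calls with a sensitivity of 99.9.

The reason comes from wild and domesticated tomato, where something like a tenth of verified markers can fail those cutoffs, and training on the list as supplied can produce a bigger, noisier SNP set. Whether sunflower benefits too is something you'll need to establish.

To do that, train again on the complete download, holding the prior and tranche fixed. Take the SNPs that only this version passes and compare their linkage disequilibrium with that of SNPs passing both, matched on allele frequency and missing data. Lots of equally well-behaved extras would justify independently genotyping a few in your most divergent plants, and keeping the extras if confirmed. With only a handful, or noisier ones, use the cleaned version for your ancestry estimates.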